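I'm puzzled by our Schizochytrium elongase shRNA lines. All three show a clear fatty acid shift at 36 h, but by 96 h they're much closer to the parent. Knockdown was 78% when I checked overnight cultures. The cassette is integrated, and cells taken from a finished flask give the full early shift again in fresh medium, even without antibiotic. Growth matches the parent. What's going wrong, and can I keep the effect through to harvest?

My best bet is that knockdown weakens as the culture ages. In Schizochytrium this can happen even with a steady promoter, possibly because it lacks an RNA-dependent RNA polymerase (RdRP) to amplify silencing. Hairpin expression or the silencing machinery may also decline when nitrogen runs out, just as most of the oil is being made. The full return in fresh medium argues against cassette loss or escaper takeover. Your 78% only describes young cells and, as a rough guess, could be nearer 60% by 96 h.

Alternatively, knockdown holds but its effect gets diluted by storage lipid from fatty acid synthase and PUFA synthase, or the remaining elongase catches up once growth slows.

To separate these, sample the lines and parent at 24, 36, 60 and 96 h for elongase mRNA, hairpin RNA if possible, and fatty acids in mg per litre. Rebounding mRNA means fading silencing. Low mRNA with a persistent absolute product deficit suggests dilution, while a closing deficit suggests catch-up.

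If mRNA rebounds, try expressing the Schizosaccharomyces pombe RdRP, comparing the same line with and without it through harvest. If hairpin expression falls, use a promoter you've confirmed stays active during lipid accumulation. If neither helps, or residual enzyme is enough, knock out the elongase, provided it's dispensable. Dilution would mean targeting the pathway that supplies the late oil.

During the time course, try a nitrogen feed and a harvest at 48 to 60 h. Either may preserve the shift without new strains, at some cost in oil.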